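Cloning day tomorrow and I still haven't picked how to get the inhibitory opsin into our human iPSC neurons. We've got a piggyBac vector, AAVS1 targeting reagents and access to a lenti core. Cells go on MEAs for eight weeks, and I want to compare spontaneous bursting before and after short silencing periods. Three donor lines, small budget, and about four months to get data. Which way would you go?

I'd go with lentivirus on the differentiated neurons. One batch serves all three donors, and you avoid making stable lines. AAVS1 clones could consume two or three of your four months before the eight-week recording even starts.

1. Tomorrow, clone a fluorescently tagged opsin under human synapsin in the core's backbone, using Stbl3 or similar cells. Ask whether they stock a fluorophore-only control.
2. If the opsin is still open, I'd choose eArchT3.0 for silencing lasting seconds. Chloride channels such as GtACR can excite immature neurons. Potassium-selective HcKCR1 is worth considering if your LEDs are weak, since Arch needs several mW/mm² of green light.
3. Test MOIs of 1, 3 and 10 on spare neurons, choosing the lowest that labels about 80 percent without toxicity.
4. Transduce around the first week after plating, without polybrene, and before adding astrocytes if you use them.
5. Confirm silencing in spare MEA wells once they spike, around weeks three to four. Illuminate controls identically, and analyse the first seconds after light-off separately, as rebound can resemble altered bursting.

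Start expanding cells now. Allowing a month for virus and differentiation leaves about a month spare, so stagger a second batch two weeks behind.

Choose piggyBac pools instead if the core's queue exceeds a month or you'll need these lines repeatedly, accepting some transgene silencing during differentiation.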